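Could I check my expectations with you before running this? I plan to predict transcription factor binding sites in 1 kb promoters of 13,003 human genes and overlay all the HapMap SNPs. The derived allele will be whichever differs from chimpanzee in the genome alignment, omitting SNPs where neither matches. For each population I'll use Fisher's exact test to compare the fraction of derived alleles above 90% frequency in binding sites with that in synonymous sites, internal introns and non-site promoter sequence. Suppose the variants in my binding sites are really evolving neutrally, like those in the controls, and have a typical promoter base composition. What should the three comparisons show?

Under neutrality, mutation rate mostly changes how many SNPs a class contains and has little effect on their frequencies. Demography shapes those frequencies, but all four classes share it within a population.

The thing I'd wonder about is using chimpanzee as the ancestor. If the same change occurred on the chimpanzee lineage, a rare derived allele gets recorded as nearly fixed, and this happens most at methylated CpGs. Could that give your sites a false excess? They would have to be mispolarised more often than the controls. With typical promoter composition, they should share the error rate of the surrounding sequence, and many promoter CpGs lie in unmethylated islands, where they mutate relatively slowly. Synonymous SNPs are the most exposed class. As a rough estimate, if an extra fifth of them are at methylated CpGs, a tenth of those are flipped and a third of those are rare, their high-frequency fraction gains under one percentage point. That is modest, and it works against an excess in your sites.

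So I'd expect a small fraction of derived alleles above 90% in every class, with odds ratios near one in all three comparisons. Non-site promoter sequence should match most closely, and synonymous sites may run slightly higher. The fractions will differ between populations, generally being larger outside Africa, but within each population your binding sites should show no significant excess beyond an occasional chance result.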